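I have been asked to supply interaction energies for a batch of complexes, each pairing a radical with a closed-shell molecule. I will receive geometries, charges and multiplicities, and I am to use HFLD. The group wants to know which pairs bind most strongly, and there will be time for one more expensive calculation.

Ordinarily I'd take everything from one restricted determinant, but only dispersion needs it, and reusing its energy can cost accuracy. I'll add quasi-restricted dispersion to the counterpoise-corrected unrestricted (UHF) interaction energy. On average, that does better for halobenzene cation–water complexes and equally well for small radicals and carbenes. I'll inspect ⟨S²⟩, since sparse evidence says heavy contamination can make UHF worst. Either way, one typical complex gets CCSD(T), compared against UHF, restricted open-shell and quasi-restricted totals. UHF stays unless a restricted reference is clearly closer; if all miss, I'll use DLPNO-CCSD(T).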